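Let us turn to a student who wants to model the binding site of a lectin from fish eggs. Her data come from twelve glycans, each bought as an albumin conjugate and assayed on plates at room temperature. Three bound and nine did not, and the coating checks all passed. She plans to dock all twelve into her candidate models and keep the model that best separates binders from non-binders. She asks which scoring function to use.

Before choosing a score, ask how trustworthy her labels are. She will penalize every model that accepts one of those nine sugars. Yet a true ligand can read blank because of how its conjugate presents it, even in a well-coated well. She could reject the correct model that way.

The main remedy is to test every glycan on polyacrylamide alongside albumin. She records structures, spacers and loadings, coats at around 10 µg/ml, verifies the coating and titrates at room temperature and 4°C. She subtracts each carrier's own background and compares within carriers. She confirms hits by soluble competition, starting near 400 µg/ml with a non-binding control, and seeks corroboration on glycosyltransferase transfectants versus empty-vector cells.

Now she relabels. Specific, reproducible binding on either carrier makes a binder, with no averaging across carriers. Failure on both, at both temperatures, with sound controls, makes a usable negative. Negatives from one carrier alone, or contradicted by the cells, stay out of model selection. We have too little evidence to predict how many labels will change, so she finds out first and docks afterward.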